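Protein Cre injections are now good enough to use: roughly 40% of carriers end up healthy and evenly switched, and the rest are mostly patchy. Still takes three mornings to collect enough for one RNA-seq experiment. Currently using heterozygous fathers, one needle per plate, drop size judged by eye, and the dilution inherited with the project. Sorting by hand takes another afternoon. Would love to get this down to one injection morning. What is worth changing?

Switch to homozygous fathers first, then calibrate the drop and retitrate the Cre. At present only about 20% of injected embryos are usable. Homozygous fathers would make that 40%, and raising success among carriers to a realistic 60% would give you the threefold gain you need.

- Identify homozygous males by copy number qPCR or an outcross giving all fluorescent offspring. If you have none, incross now and allow about three months. Keep the mothers wild type so that maternal fluorescence doesn't confuse scoring.
- Measure drops in mineral oil on a stage micrometer, aiming for 1 nL, or about 125 µm across. A 20% error in diameter means roughly half to 1.7 times the dose. Recheck every 50 embryos and change needles when flow changes, rather than once per plate.
- Work out what the inherited dilution delivers from your lot's mass concentration. For TAT-Cre, aim for about 1 ng (1 nL at 1 µg/µL), erring towards 2 ng, because half the dose leaves most larvae patchy. Your failures suggest too little Cre or late delivery, so I expect a stronger mix to help. Lots and loci can differ, so compare 0.5, 1, 2 and 5 ng on about 50 carriers each, with uninjected siblings. Choose the dose giving the most healthy, evenly switched larvae per embryo injected.
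- Inject into the cell at the one-cell stage, pulling dividers from a few tanks every 15 to 20 minutes to keep eggs young. If patchiness persists at higher doses, timing and placement are the likely limits.
- Use fresh aliquots kept on ice, spin before loading, and include 0.05% phenol red to reveal misses.

For sorting, clear dead and abnormal embryos first, then screen the rest in tricaine, lined up in agarose grooves. Rejecting on leftover original colour is usually quickest, provided it has had time to fade, so score at about four days if you can.

While the males grow, a second injector or someone lining up eggs is the easiest way to save a morning. Also ask your sequencing facility how much RNA they need, since 10 to 20 whole larvae per replicate is usually ample, although sorted cells need more. Keep several independent clutches as replicates, each split between Cre and control injections. If you can do without those sibling controls, mothers from a ubiquitous Cre driver line could replace injection altogether, since they load Cre into every egg.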